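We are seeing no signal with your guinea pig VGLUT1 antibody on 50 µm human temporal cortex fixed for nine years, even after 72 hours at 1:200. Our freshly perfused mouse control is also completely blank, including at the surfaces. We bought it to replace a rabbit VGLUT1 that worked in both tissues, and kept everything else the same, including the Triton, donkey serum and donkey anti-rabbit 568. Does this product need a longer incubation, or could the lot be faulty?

The problem is almost certainly the secondary antibody. Your donkey anti-rabbit 568 will not reliably recognize a guinea pig primary, so you need an anti-guinea pig IgG secondary. This also explains the blank mouse control, since an incubation that was too short should still have labeled the surfaces. Nothing so far suggests a faulty lot.

Choose a highly cross-adsorbed donkey anti-guinea pig with a 568-range dye or Cy3, which lets you keep your donkey serum, Triton and imaging channel. Start at 1:500 for two to four hours at room temperature, or overnight at 4°C. If you plan to co-stain, check that it is adsorbed against the host species of your other primaries.

For the quickest test, reuse the blank mouse sections if you can recover them, as the primary is probably still bound. Wash three times for ten minutes in PBS, apply the new secondary, and wash again. You should see dense, fine puncta throughout the cortical and hippocampal neuropil, with cell bodies largely unstained. The human sections may be recoverable in the same way. On your next fresh run, include a control without primary and compare 1:200 with 1:500 and 1:1,000, since you may need less antibody once it is being detected.

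If the mouse works but the human cortex stays weak or labels only near the surfaces, try a second 72-hour round of fresh primary at 1:200 and 4°C, since antibodies can penetrate long-fixed brain poorly. Compare it with one round on an adjacent section. If that doesn't help, nine years of fixation may have masked this antibody's epitope more than the one your rabbit antibody recognized. Confirm that the datasheet lists human reactivity, then try retrieval in 10 mM citrate at pH 6 for 30 minutes at 80°C. Tris-EDTA at pH 9 is the next option.

If freshly stained mouse sections are still blank, check the new secondary with another guinea pig primary if you have one, and run any remaining rabbit VGLUT1 with its own secondary alongside. If those work, send us the lot number, storage details and images so that we can investigate the vial.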